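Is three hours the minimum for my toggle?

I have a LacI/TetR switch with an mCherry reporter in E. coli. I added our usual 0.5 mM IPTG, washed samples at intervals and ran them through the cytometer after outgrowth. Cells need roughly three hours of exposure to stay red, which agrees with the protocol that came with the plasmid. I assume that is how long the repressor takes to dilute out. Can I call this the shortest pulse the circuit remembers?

So far you can only say that it takes three hours at 0.5 mM. Agreement with a protocol at the same dose doesn't establish that dilution sets the limit. A concentration that works when left in can be far too weak for a brief pulse, and about fivefold more can sometimes turn hours into half an hour.

Try 0.5, 1.25, 2.5 and 5 mM, each for 15, 30, 60 and 180 minutes, and check that growth stays normal. Cover the whole range, since merely doubling the dose could miss the threshold. Wash twice, allow several doublings without IPTG, and include a pulsed construct missing the feedback repressor, which should go dark. Gate against uninduced cells, because pulsed cells may be much dimmer than continuously induced ones.

For each dose, find the earliest time that gives the red fraction you need. Keep raising the dose until it stops helping or harms growth, then sample more finely. Quote time, dose, fraction and hours since washout together. Evidence for the size of the gain is limited, so let your own grid decide.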